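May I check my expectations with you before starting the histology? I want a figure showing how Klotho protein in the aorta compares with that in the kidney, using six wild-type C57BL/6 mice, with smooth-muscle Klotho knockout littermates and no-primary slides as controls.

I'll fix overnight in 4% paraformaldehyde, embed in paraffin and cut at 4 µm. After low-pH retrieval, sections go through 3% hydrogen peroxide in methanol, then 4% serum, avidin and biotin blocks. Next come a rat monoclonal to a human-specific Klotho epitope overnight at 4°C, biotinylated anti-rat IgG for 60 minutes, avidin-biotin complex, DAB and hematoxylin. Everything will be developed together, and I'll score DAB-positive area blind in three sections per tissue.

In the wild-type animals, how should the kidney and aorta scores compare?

Biologically, you would expect abundant Klotho in distal renal tubules and little or none in aorta. But DAB reports peroxidase wherever it ends up, and your primary recognizes a human-specific epitope. Wild-type mice lack that target, so even the kidney should give no specific signal.

You could still see brown. Unless it is mouse-adsorbed, anti-rat IgG can bind endogenous mouse IgG in vessels and interstitium, and the kidney's abundant biotin may partly survive blocking. That could mimic the expected kidney-over-aorta difference, but it would also appear on your no-primary slides. Off-target binding by the primary would persist in knockout aorta. The smooth-muscle knockout cannot validate tubular staining, because it retains renal Klotho.

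I would expect both tissues to score at about their own background, with wild-type and knockout aortas alike, and any difference would say nothing about Klotho abundance. Check whether the antibody is truly human-specific, since some raised against human Klotho do recognize mouse. If it is, switch to one validated on mouse paraffin sections, use a mouse-adsorbed secondary and confirm distal tubular staining first. Kidney should then score far above aorta.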